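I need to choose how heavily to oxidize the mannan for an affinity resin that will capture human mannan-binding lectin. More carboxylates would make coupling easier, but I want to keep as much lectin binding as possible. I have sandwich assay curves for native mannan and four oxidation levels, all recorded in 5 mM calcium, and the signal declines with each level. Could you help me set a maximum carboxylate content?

All your curves were recorded at 5 mM calcium, which can understate binding to carboxylated mannan even with calcium in vast excess. A limit based on them might reject usable material, since 30 mM or more can restore some binding, though not all.

First retitrate all five samples at 5, 30 and 100 mM, maintained through washing and detection. Calculate oxidized-to-native concentration ratios at equal, unsaturated, blank-corrected signal. Set your limit where those ratios plateau with calcium. Evidence for resins is lacking, so confirm it on coupled material, loading and washing at that calcium level.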